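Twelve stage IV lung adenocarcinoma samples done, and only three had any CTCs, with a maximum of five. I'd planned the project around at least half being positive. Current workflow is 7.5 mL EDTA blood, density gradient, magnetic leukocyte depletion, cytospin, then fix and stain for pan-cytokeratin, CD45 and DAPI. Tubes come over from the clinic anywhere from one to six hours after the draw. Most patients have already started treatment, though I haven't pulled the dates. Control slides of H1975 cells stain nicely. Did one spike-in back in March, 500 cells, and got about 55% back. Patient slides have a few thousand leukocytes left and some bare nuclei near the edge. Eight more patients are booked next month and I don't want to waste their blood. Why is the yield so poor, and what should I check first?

My best bet is that these patients have few detectable CTCs, and your workflow loses some of those. Lung adenocarcinoma often gives low counts, especially on treatment, so three of twelve is plausible even with a working assay. Pull the treatment dates first, and compare positivity against those, response and processing delay.

These are the causes I'd consider, in order:

- Treatment can lower counts within weeks. Draw next month's patients before starting therapy or at progression, or at least just before a dose, and take 15 to 20 mL if consent allows.
- Cells may be breaking up, as the bare nuclei suggest, and patient CTCs are more fragile than H1975. Process within two hours, fix in suspension with 2% formaldehyde for 10 minutes, and spin gently onto coated slides, around 500 to 800 rpm for five minutes.
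- The gradient and transfers lose cells, and clusters can sink with the red cells. Try red cell lysis instead, scaling up the depletion for the extra granulocytes, and use BSA-coated tubes. A few thousand residual leukocytes is fine, so don't deplete harder.
- Some CTCs express little cytokeratin. Confirm that your cocktail covers CK7, 8, 18 and 19, and review existing slides for large, atypical CD45-negative cells.
- Some CTCs carry CD45, so they can be depleted or scored as leukocytes, a loss ordinary spike-ins won't reveal. The share varies and is unlikely to explain nine negatives alone. Check your slides and a few patients' bead fractions for single cytokeratin-positive, CD45-positive cells against donor background. Tally them separately and confirm tumor origin, ideally by copy number.

Your 55% recovery is respectable, but one 500-cell spike says little about a few cells in six-hour-old blood. Before next month, spike 20 to 50 counted, dye-labeled cells into donor tubes and process them at one and six hours, in triplicate, comparing your current method with the revised one. Keep the discarded fractions to locate losses. A drop at six hours implicates delay, while poor recovery at both times implicates processing.

If recovery holds at 50% or better, concentrate on patient selection. Run paired tubes on the first few patients before switching methods. If pretreatment samples are still mostly negative, try size-based filtration or replan around 25 to 30% positivity. Bank plasma from everyone so ctDNA remains an option.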